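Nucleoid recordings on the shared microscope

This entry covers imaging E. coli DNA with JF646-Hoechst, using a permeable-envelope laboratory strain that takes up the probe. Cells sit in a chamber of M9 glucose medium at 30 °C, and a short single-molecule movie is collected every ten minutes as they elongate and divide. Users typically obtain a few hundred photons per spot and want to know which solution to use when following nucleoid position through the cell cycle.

1. Keep the cells in their M9 glucose medium, because they must continue growing. Rhodamine–Hoechst probes lose out on photons when fixed, permeabilised cells are imaged in PBS instead of Tris with 100 mM cysteamine. These cells are alive, so that gain cannot be assumed, and the recipe would disturb their physiology.
2. Add probe directly to the medium, keeping spots separate. Binding supplies the blinking, so no additive is required.
3. Use the lowest workable illumination and compare division times with unilluminated cells, because light damage can alter nucleoid behaviour.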